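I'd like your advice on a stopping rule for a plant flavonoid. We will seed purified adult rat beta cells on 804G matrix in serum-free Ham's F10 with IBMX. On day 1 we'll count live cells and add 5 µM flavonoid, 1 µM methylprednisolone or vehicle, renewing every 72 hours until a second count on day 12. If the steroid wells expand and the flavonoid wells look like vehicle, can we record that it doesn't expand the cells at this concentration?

Yes, that would be a sound negative. The case to worry about is a compound first added after the cultures have sat for several days. These cells lose their proliferative response to methylprednisolone by day 6 despite staying alive, so a negative from a late start is inconclusive. Your treatments all begin on day 1, when the cells are responsive. Counting on day 12 is also fine, since continuous steroid keeps DNA synthesis elevated through day 15.

Run it as you have planned:

1. Take the baseline count and dose all three groups on day 1.
2. Replace medium and additions on days 4, 7 and 10.
3. Count live cells on day 12 and divide by the baseline for each group.
4. Confirm that the methylprednisolone wells grew, expecting roughly 1.5-fold. Their growth shows that this preparation could divide and that your counting could detect it.

You need no extra comparison of start dates. If the steroid wells expand and the flavonoid matches vehicle, record no expansion at 5 µM and move on.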